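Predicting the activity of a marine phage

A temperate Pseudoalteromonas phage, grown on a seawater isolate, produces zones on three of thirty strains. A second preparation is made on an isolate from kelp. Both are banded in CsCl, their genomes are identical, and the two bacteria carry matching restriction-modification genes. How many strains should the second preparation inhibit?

Three is an unreliable forecast. The bacterium that last produced a phage can change its spot range severalfold despite all these similarities, possibly through DNA methylation. Use other phages grown on both isolates to estimate the shift. Lacking those, allow for anything from almost none to about twenty strains. This breadth rests on sparse evidence, and little will change if resistant strains lack the receptor. Settle the question by spotting both preparations together at equal titre in triplicate, and report each range with its propagation host.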